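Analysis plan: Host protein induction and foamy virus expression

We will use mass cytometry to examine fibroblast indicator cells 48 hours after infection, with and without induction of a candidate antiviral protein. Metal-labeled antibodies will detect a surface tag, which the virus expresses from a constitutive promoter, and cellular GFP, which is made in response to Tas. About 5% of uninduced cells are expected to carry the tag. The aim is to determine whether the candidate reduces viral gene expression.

Make the GFP-positive share of tagged cells the primary outcome, and budget for a baseline of only about 10%. The tag needs no Tas, so it also marks silent and defective genomes. An inhibitor of the internal promoter may therefore lower this share sharply while changing the tag titer only modestly. With a Tas-linked tag, the loss would appear in the titer and the share would stay high. We will report both quantities.

The baseline is poorly established outside one setting, so a low-multiplicity pilot will measure the tagged fraction f and the active share p in each arm.

We will acquire N = k/(f × p) intact single cells, with k = 300 double-positive events. This provisionally means 60,000 uninduced cells. Assuming 50% activation would leave us with a fifth of the target. If induction lowers p to 0.01, that arm needs 600,000 cells, and proportionally more if f also falls. Relative counting error, sqrt((1 − p)/k), will be about 6%.

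Cells bearing only the tag will not be classed as latent without evidence of reactivation.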